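On a quick reading, I would have taken unstained nerve terminals to mean that their alpha-synuclein had gone. But where this protein is clumping, an antibody aimed at the edge of the aggregate's core can miss terminals that another antibody labels. The site is possibly buried, though affinity or thresholds might contribute. What I take away is that a protein's associations can change its visibility.

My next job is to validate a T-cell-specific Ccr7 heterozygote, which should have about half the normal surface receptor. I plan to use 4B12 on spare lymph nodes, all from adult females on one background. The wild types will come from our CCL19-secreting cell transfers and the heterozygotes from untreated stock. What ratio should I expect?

I would be comparing one site under two sets of associations, and the more heavily covered sample always loses more of its signal. Here the wild types correspond to the aggregating tissue. If ligand dims my reference, the ratio will exceed one half, and I might reject a perfectly good line.

The particular risk is that bound CCL19 can conceal CCR7 from 4B12. Other groups' findings conflict, so I need my own check. A second clone might be blocked too, so I'll remove the ligand instead. Every sample gets paired aliquots, one mock-washed and one given ice-cold 0.2 M acetic acid with 0.5 M NaCl for a piloted 15–60 seconds. I'll neutralise, wash twice, stain, and see whether the wild types brighten before trusting any ratio.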